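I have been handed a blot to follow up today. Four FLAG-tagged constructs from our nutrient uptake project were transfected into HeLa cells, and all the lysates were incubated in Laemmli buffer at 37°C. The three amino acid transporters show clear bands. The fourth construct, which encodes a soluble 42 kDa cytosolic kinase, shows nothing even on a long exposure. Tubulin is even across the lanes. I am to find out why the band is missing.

Could sample temperature explain this? Very hydrophobic multipass proteins can vanish after even 37°C in SDS while their neighbours blot normally. If a transporter were missing, I would prepare a fresh pellet at room temperature before anything else. But the missing protein is the soluble kinase, and soluble proteins generally tolerate warming, and indeed boiling, in sample buffer. A cooler repeat has no particular claim on my time. I will record it as not detected and make the usual checks: sequence the insert and tag junction, confirm transfection, and look for the transcript.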